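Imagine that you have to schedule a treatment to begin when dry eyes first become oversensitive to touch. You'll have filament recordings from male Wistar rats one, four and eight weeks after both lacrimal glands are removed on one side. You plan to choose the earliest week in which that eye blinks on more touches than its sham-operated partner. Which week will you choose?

Before choosing, score blinks during pressure and after release separately at every visit. At week one, dry eyes blink less than sham under pressure but often blink on release, so pooling suggests hypersensitivity. At four and eight weeks, pressure and pooled scores both exceed sham.

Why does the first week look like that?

We don't know what causes release blinks. Epithelial nerves are lost then, which might dull sensation, but the response could instead be delayed.

So report both scores where they conflict, and don't date onset to week one from pooling alone.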